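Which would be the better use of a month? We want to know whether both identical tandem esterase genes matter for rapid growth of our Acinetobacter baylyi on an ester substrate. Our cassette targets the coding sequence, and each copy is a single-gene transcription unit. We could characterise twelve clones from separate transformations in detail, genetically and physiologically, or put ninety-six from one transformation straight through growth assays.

Polar effects are the usual objection to cassettes, but neither copy has downstream operon partners to silence. Your choice turns instead on having one tool that can make two products in unknown proportions. A bigger sample is reassuring only if both occur at a useful frequency, and measuring the trait alone can't establish that they do.

Imagine ninety-six normal curves. They could mean that either esterase copy suffices, or that you have repeatedly broken the one that contributes little. The sheer number would push you towards the first reading, even if the second were true.

Two copies with the same sequence can differ enormously in how often their knockouts are recovered, and the copy that matters may not be represented at all. I am extrapolating from a single pneumococcal duplication, where the reason is unknown, so treat this as something to check in Acinetobacter.

Take the twelve, and make insertion mapping the first part of their characterisation. Set one primer past the insertion site. Its partner should lie outside the duplication to examine the first copy, and straddle the junction to examine the second. Make sure that the array hasn't collapsed. With both mutants in hand, go on to growth assays. With only one, spend the rest of the month comparing the copies' upstream regions in reporters, and trying an arm unique to the missing position. That redesign is unproven, but you will need a disruption of that copy before calling it necessary.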